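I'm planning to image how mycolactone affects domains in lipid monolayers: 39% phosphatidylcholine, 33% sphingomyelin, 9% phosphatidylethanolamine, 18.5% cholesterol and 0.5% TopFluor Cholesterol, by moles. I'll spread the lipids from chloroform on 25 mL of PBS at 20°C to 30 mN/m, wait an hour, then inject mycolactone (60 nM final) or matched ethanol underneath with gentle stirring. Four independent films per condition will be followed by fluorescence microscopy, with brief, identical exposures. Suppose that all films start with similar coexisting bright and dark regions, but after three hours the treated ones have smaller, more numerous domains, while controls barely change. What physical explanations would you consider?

Smaller, more numerous domains mean more boundary, so I first think about line tension, which favours large domains, competing with dipolar repulsion, which favours small ones. An amphiphile such as mycolactone could collect at domain edges or reduce the thickness mismatch between phases. It could also disturb cholesterol–sphingomyelin packing, moving the film towards miscibility, or insert and raise the surface pressure.

Could the labelled cholesterol be creating the pattern? At 0.5 mol% it might shift phase boundaries slightly, but it is equally present in the stable controls. Probe redistribution alone would mainly change contrast rather than domain number. I also wonder about oxidation over four hours in air, but controls share that exposure, along with the ethanol, stirring and illumination, and they barely change.

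I would therefore read this as real reorganisation by mycolactone, most plausibly through lower line tension, with altered sterol packing or stronger dipolar repulsion as possible contributors. Larger boundary fluctuations with an unchanged dark area fraction would favour action at the edges, whereas a changed area fraction would suggest shifted phase equilibrium. The surface pressure trace would help show whether insertion also compresses the film.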